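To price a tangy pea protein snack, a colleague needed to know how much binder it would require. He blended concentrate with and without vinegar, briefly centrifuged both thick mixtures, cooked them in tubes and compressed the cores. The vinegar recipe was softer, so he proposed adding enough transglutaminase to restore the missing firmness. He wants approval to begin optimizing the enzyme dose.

Hold off on dosing, because the enzyme might only be compensating for holes. Vinegar can weakly gel the raw mixture, so bubbles survive a short spin and merge during cooking.

Have him photograph sliced cores and compare storage moduli at one frequency within the linear strain range. A lower modulus without holes would justify exploring a binder. An unchanged modulus with larger holes suggests, without proving, that air is responsible. In that case, he should degas before adding vinegar, confirm fewer holes and budget only for whatever firmness is still missing.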